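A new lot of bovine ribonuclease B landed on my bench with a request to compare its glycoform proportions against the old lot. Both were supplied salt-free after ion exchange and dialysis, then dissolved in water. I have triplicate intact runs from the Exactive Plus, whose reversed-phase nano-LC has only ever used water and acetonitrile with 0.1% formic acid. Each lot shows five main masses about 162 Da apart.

Can I take these peaks at face value? I would hesitate if the protein had been run in trifluoroacetic acid (TFA). That acid clings to protein ions, adding multiples of 113.993 Da that can pass for extra glycoforms. On an Exactive, the adducts may survive maximum in-source dissociation, and minimum-energy All Ion Fragmentation is then the thing to try.

Here the mobile phase contains formic acid, and neither the preparation nor the system's history supplies any TFA. The spacing also matches hexose, at 162.053 Da, as expected for this protein's high-mannose series. I have no reason to change solvents or add collision-cell activation.

I will process the existing files with identical retention windows, charge ranges and deconvolution settings. For each injection, I will divide each glycoform's intensity by the total for all five. Then I will compare the lot means against the injection scatter and our acceptance limits. My report will give relative signal proportions, with five to nine mannoses as the proposed compositions.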